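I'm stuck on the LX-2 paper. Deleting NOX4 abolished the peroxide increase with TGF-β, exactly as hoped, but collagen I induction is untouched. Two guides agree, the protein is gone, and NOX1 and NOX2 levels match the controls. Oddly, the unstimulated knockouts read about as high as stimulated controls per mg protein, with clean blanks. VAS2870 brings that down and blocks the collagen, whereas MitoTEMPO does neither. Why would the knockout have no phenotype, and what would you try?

Most likely another oxidase has compensated. Your knockouts already sit at stimulated peroxide levels, which could be enough to support collagen induction. I'd suspect NOX1 first, since its activity depends on partners such as p22phox and can rise at unchanged expression. Evidence for this is mixed, so test it in your cells.

Blot for p22phox, and check NOXO1, NOXA1 and RAC1. Then silence NOX1 in knockouts and controls with siRNA, as stable double knockouts may be hard to recover. Absolute peroxide and collagen induction should both fall in the knockouts. If so, confirm redundancy with single and combined knockdowns in parental cells and a second line. Reduced collagen with NOX4 siRNA alone would instead support adaptation in the knockouts.

If not, check NOX5 and DUOX1/2 by qPCR, then knock down any that are expressed. Calcium dependence would support these, while sensitivity to p22phox knockdown would point to NOX2 or residual NOX1.

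Alternatively, collagen induction may be peroxide-independent, with VAS2870 blocking it through off-target thiol alkylation. The quickest test is PEG-catalase in both lines, measuring peroxide, collagen and phospho-SMAD2/3. If peroxide falls but collagen persists, suspect the drug.

Confirm the high baseline per cell too, since lower protein content would inflate it.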